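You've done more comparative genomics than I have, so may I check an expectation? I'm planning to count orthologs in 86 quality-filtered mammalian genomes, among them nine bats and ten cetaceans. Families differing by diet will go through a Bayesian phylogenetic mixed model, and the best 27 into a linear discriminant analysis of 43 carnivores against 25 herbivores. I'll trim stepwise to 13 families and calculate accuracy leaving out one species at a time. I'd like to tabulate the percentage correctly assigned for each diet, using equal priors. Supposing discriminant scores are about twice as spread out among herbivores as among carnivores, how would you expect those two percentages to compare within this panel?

The comparison turns on where the boundary falls. Linear discriminant analysis fits one pooled covariance, and with equal priors it puts the cutoff midway between the two mean scores. Having 43 carnivores does not move that cutoff in their favour. But if herbivore scores have twice the standard deviation, their mean is only half as many of their own standard deviations from the boundary, so more of them will cross it.

As a rough illustration, take normal scores with standard deviations of one and two. Means four units apart give about 98% of carnivores and 84% of herbivores correct. Six units apart gives nearly 100% and 93%. The gap could vanish if separation were enormous, or if the extra spread came entirely from a few herbivores lying far from the boundary, which a score plot will show.

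Relatedness could flatter the result, because a held-out bat or whale leaves close relatives in training. However, your phylogenetic screen reduces purely lineage-driven signals, and you are asking about assignment within this panel. Tight clusters of related carnivores would, if anything, reinforce the expected ordering. Holding out whole clades would matter for claims about unfamiliar lineages.

Choosing the 27 and then 13 families using all species also lets each held-out animal influence its own predictors. That could raise both percentages by several points or more and narrow the gap, but gives no reason to expect a reversal. Label the figures as conditional on the selected families, or repeat selection within each fold.

I would expect the carnivore percentage to be higher, plausibly 95–100% against roughly 80–92% for herbivores if overall separation is good, with most errors being herbivores called carnivores. Give the counts too, since one herbivore is worth four percentage points and one carnivore about 2.3.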